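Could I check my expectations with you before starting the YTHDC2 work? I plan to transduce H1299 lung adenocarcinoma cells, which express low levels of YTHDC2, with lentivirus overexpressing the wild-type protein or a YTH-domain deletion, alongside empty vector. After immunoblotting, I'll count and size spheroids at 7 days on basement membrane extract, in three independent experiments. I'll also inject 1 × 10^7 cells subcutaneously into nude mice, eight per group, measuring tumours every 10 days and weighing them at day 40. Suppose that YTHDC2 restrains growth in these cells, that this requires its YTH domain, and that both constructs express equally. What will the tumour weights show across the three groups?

We can trace this from the virus to the balance. Each construct integrates and makes protein, and we're given equal expression. Wild-type YTHDC2 binds its methylated RNA targets and slows growth. The deletion protein is just as abundant but lacks the domain needed for that effect.

Where else could these proteins go? The deletion retains its helicase and other interaction regions, so it might draw partners away from endogenous YTHDC2. That would make its tumours heavier than the vector controls. For a visible difference, though, the endogenous protein would have to be restraining growth substantially, and H1299 cells have little to begin with. There is little restraint left to remove. Excess wild-type protein could also split up complexes, but it is functional, and our premise is that it suppresses growth.

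Next we put ten million cells under the skin. Some die, as they will in every group, and the survivors pass the integrated construct to their daughters. Cells that silence wild-type YTHDC2 could gain ground over 40 days, but in a well-transduced population this would more likely narrow the gap than erase it. Finally we weigh tumour cells together with stroma and fluid, which add scatter without any obvious reason to reorder the groups.

So at day 40 we expect the wild-type YTHDC2 tumours to be the lightest, with the YTH-deletion and empty-vector tumours heavier and similar to each other. The calliper curves should separate in the same way, and the wild-type group should also form fewer, smaller spheroids.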